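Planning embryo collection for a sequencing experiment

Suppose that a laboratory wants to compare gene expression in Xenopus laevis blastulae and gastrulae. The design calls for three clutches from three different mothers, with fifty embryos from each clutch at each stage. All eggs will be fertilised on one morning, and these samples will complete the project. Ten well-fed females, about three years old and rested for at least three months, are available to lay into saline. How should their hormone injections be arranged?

A single induction of each chosen female, followed by the customary rest, is the right arrangement.

A different schedule is useful when demand continues and a colony cannot meet it, or when the aim is to house fewer frogs. In those circumstances a rested female can receive 500 U hCG twice, seven days apart, before her three months off. Her second clutch is about the size of her first, which almost doubles her production per cycle. She pays for it with another procedure and a higher, short-lived corticosterone peak.

Here, every egg is needed on the same morning. A clutch laid a week later would contribute nothing, and there are more than enough rested animals to supply three mothers. The collection therefore proceeds in the ordinary way.

1. Check the records and select three healthy females, adding a fourth if the approved protocol allows a reserve against a poor clutch.
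2. Give each 500 U hCG, timed so that laying falls on the collection morning.
3. Let each female lay into her own container of saline, and label her eggs.
4. Fertilise the clutches in separate dishes with the same sperm preparation. Use comfortably more than the hundred eggs per mother that the samples require, since some will fail in any clutch.
5. Inspect the dishes at the first divisions. Remove uncleaved eggs, and fertilise more promptly if numbers look tight.
6. Raise the embryos under the same conditions, and collect fifty per clutch at each stage. Keep mothers separate, because they are the biological replicates.
7. Enter the induction date in each female's record and rest her for three months.

The additional insemination margin sometimes used for second clutches has no role in this design, as all the eggs come from rested animals. The laboratory should induce once, collect its samples and leave the females to recover.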